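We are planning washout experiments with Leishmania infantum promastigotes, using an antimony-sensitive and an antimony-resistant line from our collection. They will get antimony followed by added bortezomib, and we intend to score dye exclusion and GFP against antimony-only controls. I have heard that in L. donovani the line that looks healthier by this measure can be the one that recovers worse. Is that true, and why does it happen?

Yes, it happens in L. donovani promastigotes. After ten days of antimony with bortezomib for the last five, an arrested sensitive line can score nearly as well as its control, although most of its cultures do not regrow within three weeks. A resistant line can have almost no detectable viable cells at two to five times the bortezomib IC50 and regrow reliably.

Part of the explanation is likely to lie in the controls. The resistant line starts dividing again under antimony, so a very small share of its control could amount to more cells capable of regrowth. A handful of dividing cells is enough to refill a flask. As for the sensitive line's intact cells, they might be unable to divide, or just held back, conceivably by bortezomib that stays with them through the wash.

In L. infantum, treat the mismatch as something to anticipate and test:

1. Prepare several independent cultures for each line, dose and schedule, with antimony-only controls.
2. Record absolute viable counts at washout along with the ratios.
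3. Wash at 1800 × g for 10 minutes and resuspend in drug-free growth medium at 26 °C.
4. Inspect weekly for motile promastigotes, and calculate the fraction of cultures regrown at day 21.
5. Keep negatives for six to eight weeks and report the last day examined. L. donovani can need five weeks after antimony alone.
6. To distinguish slow cells from those that stay stopped, count treated and control cells, wash thoroughly and plate a limiting dilution. Score it weekly for six to eight weeks and compare regrowth per cell counted as viable.

Repeat the check if you switch drugs, since both kinds of L. donovani line recover when the late addition is amphotericin B, miltefosine or paromomycin at its IC50. Use your stain to describe the cells at washout, and let dated regrowth settle which line recovers.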